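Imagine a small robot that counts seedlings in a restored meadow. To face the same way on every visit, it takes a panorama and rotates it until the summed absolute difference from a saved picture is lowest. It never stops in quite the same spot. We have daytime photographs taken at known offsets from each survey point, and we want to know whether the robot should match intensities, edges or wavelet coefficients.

Think about what enters that sum. Where a dark stem in one picture overlaps bright sky in the other, the difference is huge. Raw matching therefore probably lines up nearby silhouettes, the very things that move most when the robot parks off target. Now, what does an edge or wavelet-detail filter return for uniform sky? It returns zero. Comparing it with raw pixels changes two things at once.

So give pixels the same help. Choose a sky threshold from the greyscale histogram, and make sure it spares bright ground. Zero the sky in the saved and current pictures, leave the rest alone, and confirm that skyline contrast drops. This alone can let pixels catch edges and overtake wavelets at one degree per pixel.

For each encoding, raw included, find the offset at which a tenth of locations err by over 22.5 degrees. Do that at 0.5, 1, 2 and 4 degrees per pixel. Expect any wavelet advantage at the finest setting, where distant detail survives. The evidence comes mostly from simulation, so let your meadow photographs decide.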